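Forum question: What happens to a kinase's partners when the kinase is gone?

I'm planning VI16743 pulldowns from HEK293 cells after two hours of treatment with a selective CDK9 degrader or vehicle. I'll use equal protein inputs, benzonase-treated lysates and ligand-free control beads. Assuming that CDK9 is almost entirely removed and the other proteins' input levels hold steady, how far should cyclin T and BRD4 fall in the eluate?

Best answer:

Removing an anchor only removes proteins that have no other way of holding on. A documented association doesn't establish that, because an inhibitor designed for one kind of binding site sometimes fits another, on the very protein assumed to be hitching a ride.

Cyclin T should largely follow CDK9, but BRD4 may fall little. If you counted it as a passenger, you might blame incomplete degradation or go hunting for a second kinase partner.

Beads bearing VI16743, like those bearing several chemically unrelated kinase inhibitors, enrich BRD4 together with BRD2 and BRD3, which lack its CDK9-recruiting motif. The ligands probably occupy the bromodomains, and need no recognisable acetyl-lysine mimic to do so. For VI16743 the evidence is enrichment alone, so I can't promise how much will stay.

Measure all three and treat them as putative direct binders, even in the vehicle sample where CDK9 is recovered. Add a BET bromodomain inhibitor dose series to both lysates. If they persist without CDK9 but are displaced by that inhibitor, you have good support for direct binding.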